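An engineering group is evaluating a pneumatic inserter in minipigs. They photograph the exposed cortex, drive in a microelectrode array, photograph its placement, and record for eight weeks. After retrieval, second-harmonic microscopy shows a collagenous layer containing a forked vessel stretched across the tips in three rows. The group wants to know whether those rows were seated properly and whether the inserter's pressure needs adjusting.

**Question 1. Why can't the layer be read directly as scar or as a failed insertion?**

Both scar and healthy pia contain collagen that generates the signal. Pia can also detach at retrieval and end up across tips that were properly seated. The image alone does not show where the layer lay during life.

**Question 2. How can the group identify it?**

They should trace the vessel from the tip side, flip the trace to correct for the mirrored view, and superimpose it on the bare cortex photograph at the array's recorded position and orientation. The same fork in the same place indicates native pia, although scar could also be present. Support for this test is sparse, so they should confirm that deliberately misaligned traces fit worse.

**Question 3. If it is pia, should they raise the pressure?**

They should first consult the recordings from those three rows. Large spikes support successful penetration and give no reason to raise it. If the spikes persisted into week eight, displacement at retrieval is more plausible than gradual lifting by meningeal growth. Consistently poor recordings leave seating unresolved, since they have many causes.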